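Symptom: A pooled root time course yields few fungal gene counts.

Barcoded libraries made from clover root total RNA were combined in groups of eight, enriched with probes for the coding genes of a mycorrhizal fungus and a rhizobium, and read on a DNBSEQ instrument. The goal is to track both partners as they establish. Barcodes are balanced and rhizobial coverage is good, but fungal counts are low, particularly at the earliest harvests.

Suspect rRNA carryover, which rebalancing the pool will not fix. A capture yielding roughly 90% coding reads for bacteria may leave just 20-30% of fungus-mapped reads countable, with sparse colonization faring worst. Prior poly(A) selection raises this to around 50%.

Return to the RNA and build two pools for capture, one poly(A)-selected for the fungus and one unselected for the rhizobium. Because experience varies between labs, verify the diagnosis first. Align your least colonized sample to all three genomes with multimappers retained, and compare its fungal coding and ribosomal shares.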